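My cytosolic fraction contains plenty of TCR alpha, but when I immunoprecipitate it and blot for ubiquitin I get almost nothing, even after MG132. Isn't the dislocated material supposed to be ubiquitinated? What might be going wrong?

Yes, it is normally ubiquitinated during dislocation, but chains are easily lost, and much of the soluble TCR alpha that accumulates with MG132 has already been deubiquitinated. I'd consider these causes in order:

1. Deubiquitinases are stripping it during fractionation, and MG132 does not stop them. Add fresh 10 to 20 mM N-ethylmaleimide to every buffer and omit DTT. Heat the fraction in 1% SDS, then dilute tenfold into Triton buffer before immunoprecipitating.

2. The ubiquitinated pool is elsewhere. A sharp band at the unmodified or deglycosylated size carries no chains, and the modified material may be membrane-associated or aggregated. Process the pellet too.

3. Some of your TCR alpha may not be dislocated. A 16,000 g supernatant retains small vesicles and membrane fragments, even when PDI is absent. Suspect this if the band is fully glycosylated and plentiful without MG132. Respin at 100,000 g for 30 minutes, or add trypsin with and without Triton. Enclosed protein pellets and is digested only with detergent.

4. Sample preparation is removing the chains. TCR alpha can be ubiquitinated on serines and threonines through alkali-sensitive ester bonds, so keep buffers near neutral and heating brief.

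5. The smear is transferring or being detected poorly. Use a gradient gel and wet transfer, and probe the whole lane.

Check your input first. If MG132 doesn't strengthen the total ubiquitin smear, fix the drug or the blot. Then compare whole cells lysed directly in SDS with cytosol prepared with and without N-ethylmaleimide. Rescue by the inhibitor points to deubiquitinases, while signal only in whole cells points to the pellet. If it remains faint, enrich with tandem ubiquitin-binding entities and blot for TCR alpha.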